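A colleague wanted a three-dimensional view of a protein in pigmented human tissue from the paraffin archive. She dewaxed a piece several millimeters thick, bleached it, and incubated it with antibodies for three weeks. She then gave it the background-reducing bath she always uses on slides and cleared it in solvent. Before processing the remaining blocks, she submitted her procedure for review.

The background bath came after the antibodies. If it is copper sulfate, expect suppressed labeling in a cleared block, which washing may not restore. Move it to just after the bleach and its washes, using 10 mM in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS for an hour twice, then overnight, before staining. The pigment stays quenched for weeks. Because laboratories disagree on the benefit, confirm that labeling holds and background drops in identically imaged pieces with and without pretreatment, including no-primary controls.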